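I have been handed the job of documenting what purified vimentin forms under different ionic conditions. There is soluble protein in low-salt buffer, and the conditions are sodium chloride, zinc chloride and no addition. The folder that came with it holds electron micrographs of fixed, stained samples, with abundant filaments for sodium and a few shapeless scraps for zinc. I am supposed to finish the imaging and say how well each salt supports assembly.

A grid shows only what sticks to it and survives blotting and washing. Vimentin in zinc can form bundles vastly larger than single filaments and still leave grids looking like these. Loss during preparation is the likely reason, though unproven. So I cannot write "poor assembly" until I have looked at an undisturbed reaction.

I will put 5 µL of 10 µM protein on a slide and stir in 5 µL of ZnCl₂, using 1 mM and 5 mM stocks to reach 0.5 and 2.5 mm final. After 15 minutes under a coverslip, kept moist and never rinsed, I will scan widely for fibres by differential interference contrast. I need matching slides for NaCl, no salt and protein-free zinc. A repeat with a fifth of the vimentin FITC-labelled will tell me whether the fibres contain protein.

For an independent check, I will spin a parallel reaction at 100,000 × g for 30 minutes and run both fractions on a gel. The NaCl sample still belongs in the electron microscope, since its 10 nm filaments may leave a slide looking blank.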